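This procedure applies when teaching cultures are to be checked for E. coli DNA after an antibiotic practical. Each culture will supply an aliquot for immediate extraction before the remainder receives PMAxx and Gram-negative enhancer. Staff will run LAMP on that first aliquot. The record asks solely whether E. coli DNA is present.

Viability dye suppresses amplification only in material that receives it.

1. Use the first aliquot, because it contains neither reagent. Enhancer choice matters for susceptibility calls from dyed cells, where adding it can conceal ampicillin resistance and omitting it can mimic tetracycline resistance. Neither error reaches this aliquot.
2. Run the ordinary positive and negative controls to catch reaction failure and contamination. Drug-exposed reference strains are unnecessary because susceptibility is not being judged.
3. Read a valid run as usual, recording amplification as E. coli DNA detected, whatever the dyed tubes show.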